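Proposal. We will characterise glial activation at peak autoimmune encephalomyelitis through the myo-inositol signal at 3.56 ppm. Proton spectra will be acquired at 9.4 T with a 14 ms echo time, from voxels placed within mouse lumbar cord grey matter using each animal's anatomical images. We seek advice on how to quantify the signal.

Review. Variable tissue composition would be the obvious concern, but image-guided placement addresses it. The weaker point is naming a signal by its location alone, since overlapping species are then totalled as the intended one. Brain blots have this problem when full-length amyloid precursor protein runs with the secreted form and is counted as secreted.

Here the overlap is with glycine, which appears to dominate the peak in this tissue. Simple integration would overstate myo-inositol, and an increase that is more plausibly glycine would be presented as gliosis.

I recommend fitting a sequence-matched basis that includes both metabolites from the outset, over a range reaching 4.2 ppm. Verify the assignment with phantoms and a few scans near 30 ms, where glycine should outlast myo-inositol. Accept Cramér-Rao bounds up to about 15%, and state that myo-inositol may remain undetermined. The glial aim needs its own evidence, so budget for astrocyte and microglial staining.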